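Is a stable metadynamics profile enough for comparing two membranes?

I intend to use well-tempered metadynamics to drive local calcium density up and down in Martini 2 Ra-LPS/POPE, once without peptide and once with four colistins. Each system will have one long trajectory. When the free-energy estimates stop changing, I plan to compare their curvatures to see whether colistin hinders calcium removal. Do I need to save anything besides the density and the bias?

Save coordinates too, including water. Under umbrella sampling, this Martini 2 membrane freezes when calcium is depleted, and colistin shifts freezing toward milder depletion. Your bias also removes calcium, so check for the same behavior. A stable estimate doesn't establish that both membranes share a physical state.

I would adapt the window-by-window check by cutting each trajectory into equal blocks that each cover a narrow density range. Calculate mean lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩, per block and plot it against density, using equally long unbiased, peptide-free blocks as the reference. Look for sharp spots in headgroup water maps from slow blocks and those in your fitting range. Where density changes too quickly, add fixed-density runs.

Freezing probably explains why colistin stiffens the Martini umbrella profiles. Atomistic profiles soften slightly with one colistin, though that is not a like-for-like comparison. Report curvatures that draw on frozen stretches as confounded, and get the same direction from another force field before saying that colistin hinders removal.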